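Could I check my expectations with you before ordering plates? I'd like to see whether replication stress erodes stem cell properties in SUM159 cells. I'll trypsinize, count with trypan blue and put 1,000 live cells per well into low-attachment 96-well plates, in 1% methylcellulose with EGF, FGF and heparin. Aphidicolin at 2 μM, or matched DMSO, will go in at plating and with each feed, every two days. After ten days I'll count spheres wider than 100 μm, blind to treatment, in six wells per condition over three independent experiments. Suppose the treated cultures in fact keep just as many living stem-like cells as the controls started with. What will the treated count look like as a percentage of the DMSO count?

A sphere count reports stem-like cells only if those cells can divide enough to cross the size threshold. With cells roughly 15 μm across, a 100 μm sphere holds on the order of 100 to 200 cells, so a single founder needs about seven doublings within ten days. That requires an average cycle of roughly 34 hours or less.

Suppose the experiment ends with a large, reproducible drop that is read as loss of stemness. Trypan blue would have confirmed equal live input, the DMSO wells would have grown normally, and the blinded counts would have agreed. None of these checks shows whether a surviving stem-like cell could divide during the assay. Aphidicolin inhibits the replicative DNA polymerases, and 2 μM is well above the roughly 0.2 to 0.4 μM commonly used to slow replication while allowing cycling. Replenished every two days, it should arrest or severely slow the cells throughout. Even a cycle lengthened only to three days would yield about ten cells, far below the cutoff. This failure is therefore the expected outcome.

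Aggregation or swelling of arrested cells could produce a few countable objects. However, methylcellulose limits movement, and enlargement alone will not bring single cells or small clusters near 100 μm, so neither should restore the count.

The treated count will most likely be near 0% of the DMSO count, perhaps a few percent, even with every stem-like cell preserved. To test stemness, treat the cells first, wash out the aphidicolin, allow cycling to resume, and plate equal numbers of live cells in drug-free sphere medium. Confirm recovery with EdU incorporation and measure ordinary adherent colony formation in parallel, so that a selective loss of sphere formation can be distinguished from a general loss of proliferative capacity.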